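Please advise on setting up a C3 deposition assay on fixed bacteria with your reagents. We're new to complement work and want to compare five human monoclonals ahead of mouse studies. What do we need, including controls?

I'd use a 96-well flow cytometry assay, incubating bacteria with antibody and active serum, then detecting deposited C3.

You need fixed bacteria, complement-preserved pooled human serum, fresh serum from your intended mouse strain, fluorescent anti-human and anti-mouse C3 that recognize C3b and iC3b, and HBSS with calcium, magnesium and 0.1% BSA. Check that the anti-C3 you order is validated for flow. Store human serum in single-use aliquots at -80°C and keep it on ice once thawed. Keep mouse serum on ice and use it that day.

1. Wash the bacteria well and quench leftover fixative with glycine. Confirm that all five antibodies still bind, since fixation can alter epitopes.

2. Pilot 1, 3, 10 and 20% of each serum with and without a positive antibody, and choose the widest separation. A few percent mouse serum may be enough, so try 25 to 50% only if the positive barely exceeds background.

3. Mix about a million bacteria per well with eight threefold antibody dilutions from 30 µg/mL, in duplicate, for 20 minutes.

4. Add serum to a final volume of 50 µL and shake for 30 minutes at 37°C.

5. Stop with cold buffer containing 10 mM EDTA and wash twice, spinning at about 3,000 g if your plates allow.

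6. Stain with titrated, species-matched anti-C3 for 30 minutes on ice, wash, and collect 10,000 bacteria using logarithmic scatter settings.

7. Compare EC50 and maximum median fluorescence within each serum across three independent runs, using one human serum lot.

On every plate and for each serum, include serum without antibody and an isotype control for background, plus a known activating antibody or immune serum as the positive. Heat-inactivated serum (56°C for 30 minutes) or EDTA confirms complement dependence, and unstained bacteria set the baseline.

The usual trouble is high background from donors' own antibacterial antibodies. Absorb the serum with your bacteria on ice, or use IgG/IgM-depleted serum and confirm that it remains active. For Staphylococcus aureus, use a strain lacking protein A and Sbi, which bind antibodies nonspecifically.

Run all five in both sera before dropping any, because an anti-capsular IgG1 that looks weak with human complement may still work with mouse complement. Choose candidates for mice from the mouse curves, favoring those active in both, and retest them on live bacteria. Without a cytometer, the same comparison works as an ELISA on bacteria-coated plates.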